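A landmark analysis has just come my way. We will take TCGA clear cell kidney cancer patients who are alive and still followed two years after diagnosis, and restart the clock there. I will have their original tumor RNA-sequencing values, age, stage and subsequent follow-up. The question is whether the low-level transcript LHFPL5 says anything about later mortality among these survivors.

I should fit the landmark model to both GDC STAR and legacy RSEM values, and I am making STAR primary now, ahead of any outcomes. These pipelines order patients differently for this gene, and restarting the clock does nothing to those measurements. Its overall adverse association in kidney cancer holds under both, but its link with stage does not, so one fit cannot vouch for a new question.

I will take eligible survivors with both values and complete records, leave the existing log scales alone, and standardize within that subset. The two Cox models will share patients, covariates and strata. I will present each hazard ratio per standard deviation with its 95% interval, plus the rank correlation and the share switching median halves.

Is this certain to protect me? No. It is a workable check with no demonstrated advantage over others, and both sources could be wrong together. Agreement would mean robustness to this processing only. I will run both, and if just one is significant, I will keep STAR as the headline and say the finding is sensitive to the source.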